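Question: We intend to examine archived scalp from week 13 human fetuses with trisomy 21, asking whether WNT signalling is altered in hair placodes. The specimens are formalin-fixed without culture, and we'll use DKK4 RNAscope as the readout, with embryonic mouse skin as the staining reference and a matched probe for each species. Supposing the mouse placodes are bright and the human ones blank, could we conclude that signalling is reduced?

Best answer: You would be letting one species define normal for another, and one target gene speak for a whole pathway. Active pathways don't necessarily turn on the same genes in different animals, so a missing readout may be entirely normal. In your design, you would blame the trisomy for a result also expected in unaffected skin.

Uncultured human fetal placodes ordinarily show no DKK4 above background, while still expressing other WNT targets. The evidence is narrow and offers no mechanism, but it is enough to undermine your inference. A whole-skin RT-PCR band wouldn't mean that they ought to stain, either.

Locate placodes with EDAR, which also confirms RNA preservation, and compare a WNT-responsive gene that does transfer, such as LEF1, with unaffected human scalp of the same age.

Your mouse slide doesn't test the human probe. For that, culture fresh human fetal skin for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, beside vehicle. Don't use the vehicle explants as your normal baseline, because culture itself induces weak expression. If stimulated skin stains and your EDAR-positive placodes don't, conclude only that DKK4 is below detection, as expected in native human skin.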